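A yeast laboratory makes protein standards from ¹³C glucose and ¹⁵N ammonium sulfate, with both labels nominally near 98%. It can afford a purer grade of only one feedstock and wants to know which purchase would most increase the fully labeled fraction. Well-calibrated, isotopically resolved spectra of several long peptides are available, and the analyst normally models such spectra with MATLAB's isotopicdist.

A quick fit could blame the wrong feedstock, for the following reason.

With enrichments c and n, a peptide containing C carbons and N nitrogens is fully labeled with probability c^C × n^N. Each leftover ¹²C lowers its mass by 1.0033548 Da, and each ¹⁴N by 0.9970349 Da. Peak heights therefore mainly count light atoms, while the 6.3 mDa difference identifies their element. At 3 kDa, that is about 2 ppm.

Editing only the abundances in isotopicdist can introduce errors of 5 ppm or more, exceeding the entire distinction. That figure is tentative, so verify any simulator at 100% against summed isotope masses.

Accurate centroids follow from independence: when atoms combine, probabilities multiply and masses add. Merge atomic distributions successively, calculating P = Σpq and M = Σpq(m₁ + m₂)/P at each nominal mass, where p and q are the probabilities of contributing masses m₁ and m₂. This is what emass does.

Using those centroids, scan c and n, matching within 1 ppm and minimizing the root-mean-square difference of normalized intensities. Buy whichever upgrade raises c^C × n^N more.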